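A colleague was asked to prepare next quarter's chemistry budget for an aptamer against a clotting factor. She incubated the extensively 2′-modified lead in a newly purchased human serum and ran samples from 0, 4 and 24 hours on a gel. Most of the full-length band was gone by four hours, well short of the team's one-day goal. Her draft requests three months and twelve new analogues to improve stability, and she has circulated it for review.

This budget could pay to repair a sound molecule. Reactive human serum can shorten half-lives more than tenfold, failing even an approved drug's oligonucleotide. Before ordering analogues, she should run the lead beside a clinically validated aptamer with similar chemistry and matching PEG status in at least three separate, unheated sera, sampling from five minutes to 24 hours. Fund the redesign if the lead decays faster than that comparator in the harshest serum, or too quickly for its purpose in ordinary ones. This criterion is provisional, so she should replicate narrow differences.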